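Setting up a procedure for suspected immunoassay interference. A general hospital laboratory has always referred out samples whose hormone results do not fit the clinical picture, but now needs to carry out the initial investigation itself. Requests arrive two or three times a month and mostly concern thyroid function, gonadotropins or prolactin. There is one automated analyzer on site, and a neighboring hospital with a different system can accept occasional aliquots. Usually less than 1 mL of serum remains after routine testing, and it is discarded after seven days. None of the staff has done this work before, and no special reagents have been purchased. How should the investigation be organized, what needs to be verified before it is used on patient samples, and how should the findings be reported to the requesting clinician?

I would use a short, fixed sequence built around the neighboring analyzer. First review medications, biotin, sample identity and previous results. Cap and freeze the remaining serum at referral so that it escapes the seven-day discard, and request more early.

Repeat the test, then send about 300 µL next door. Use the remainder for one targeted check. For high prolactin, mix equal volumes of serum and 25% PEG 6000, leave for ten minutes, centrifuge and assay the supernatant, doubling the result. Recovery below 40% suggests macroprolactin, and 40 to 60% is borderline. For TSH or gonadotropins, use twofold and fourfold dilutions or a heterophile blocking tube, which typically needs 500 µL. Do not dilute free T4 or free T3.

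Buy PEG, blocking tubes and the assay diluents. Before starting, test about 20 unaffected sera per analyte to establish normal method differences and recovery limits, plus known positives from your referral laboratory. Verify a post-PEG prolactin reference interval, and always run an untreated aliquot alongside, keeping both capped.

Blocking tubes can falsely raise Beckman Access/DxI LH in some sera, possibly because their mouse antibodies bind the assay's anti-mouse antibodies. Check your inserts for anti-mouse components, and look for individual jumps during verification. Check any rise after blocking on the neighboring analyzer, and never report it as a corrected result.

Report interference as detected, not detected or inconclusive, stating the tests used and which result, if any, is reliable. Negative checks do not exclude it. Telephone findings that affect treatment, flag the patient's record, and continue referring unresolved cases, including suspected macro-TSH.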